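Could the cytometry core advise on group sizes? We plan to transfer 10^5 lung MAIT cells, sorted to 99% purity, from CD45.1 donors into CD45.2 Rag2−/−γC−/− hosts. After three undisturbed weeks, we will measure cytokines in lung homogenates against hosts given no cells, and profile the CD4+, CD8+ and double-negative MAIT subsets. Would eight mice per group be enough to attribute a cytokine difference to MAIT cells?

Graft rejection is the usual concern, but these hosts lack the T, B and NK cells that would cause it. More important for your numbers is the long interval of growth between checking purity and taking measurements. A trace impurity that expands in every recipient produces a bias, which replication cannot average away.

Conventional T cells can approach 10% of such a graft within a fortnight. Extra mice would give you a more precise cytokine difference that you could still be assigning to the wrong cells.

Before fixing group sizes, pilot an antibody cleanup: 0.1 mg anti-CD4 plus 0.1 mg anti-CD8 intraperitoneally on day 2, repeated once on day 5 or 6. You needn't sacrifice your subset analysis. Conventional T cells disappear, but eventual MAIT frequency changes little and all three subsets persist in roughly wild-type proportions. This is unexplained, and modest shifts remain possible.

Compare treated with untreated recipients using absolute counts, since removing contaminants raises the MAIT percentage by itself. Then calculate group sizes from the cytokine variation in treated mice, and give your no-cell controls the same two doses.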